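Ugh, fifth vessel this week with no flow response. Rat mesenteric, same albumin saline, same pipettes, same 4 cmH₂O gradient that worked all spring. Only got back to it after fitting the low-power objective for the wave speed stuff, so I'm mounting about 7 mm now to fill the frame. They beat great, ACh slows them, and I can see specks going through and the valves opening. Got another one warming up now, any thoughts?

My bet is the longer segment. With three or four valves, these vessels often ignore 4 cmH₂O, probably because the extra resistance leaves too little shear to release much nitric oxide, even with specks moving. The ACh response suggests the endothelium is fine.

On the one warming up, hold mean pressure constant and step the gradient up. At a mean of 5 cmH₂O, try inlet/outlet pressures of 7/3, 8/2 and 9/1 for about five minutes each. If it slows, you have your working gradient. If not, trim it to two valves, recannulate and repeat at 4 cmH₂O. A response then pins it on length.

To keep 7 mm, add 1 mM L-arginine, the nitric oxide precursor, to the albumin saline in the tubing, pipettes and lumen. This usually brings out the response, but pilot it and report it as enhanced. Arginine competes with L-NAME, so do any blockade in separate, unsupplemented two-valve segments. Alternatively, record wave speed first and then shorten for flow. Wider tips may also help, as the pipettes often account for much of the resistance.

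If the short piece fails too, or the long one won't hold pressure, check these:

- A longer piece is more likely to include a leaking side branch. Close both ends while pressurised, watch for shrinking, and tie off or trim away any leak.
- A partly blocked tip or a bubble can take up most of the gradient while still letting specks through. Flush both pipettes and lines, and recheck the reservoir zeros in case they moved when you fitted the objective.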